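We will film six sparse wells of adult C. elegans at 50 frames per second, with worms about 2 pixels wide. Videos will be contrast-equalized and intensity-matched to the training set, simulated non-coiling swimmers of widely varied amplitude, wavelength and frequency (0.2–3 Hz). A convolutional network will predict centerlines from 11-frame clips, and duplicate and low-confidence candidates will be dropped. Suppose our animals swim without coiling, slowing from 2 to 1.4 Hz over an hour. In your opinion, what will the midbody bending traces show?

I'll start with whether the recording can resolve the motion. At 50 frames per second, a 2 Hz stroke spans 25 frames and a 1.4 Hz stroke about 36, so both are well sampled. An 11-frame clip covers only about 0.2 seconds, less than half a cycle, but its job is to help locate the centerline. Frequency comes from the longer trace assembled from successive predictions, so the short clip is no obstacle.

My main question is whether a network trained on simulations will misplace, miss or invent real worms. That would matter if the real animals had postures, speeds or appearances outside the training range. Here they do not coil, both frequencies lie comfortably within 0.2–3 Hz, amplitude and wavelength were varied widely, and the intensities are matched. Sparse wells also leave few overlaps to confuse identities. Remaining differences could cause jitter, dropped detections or some error in bend amplitude. To erase the slowing, however, the network would have to impose a false rhythm across many clips while the visible body moved at another rate, which seems very unlikely. Overlaying centerlines on a few early and late recordings would readily show such a failure.

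I also wonder about a width of only 2 pixels. An adult is roughly 15 times longer than it is wide, so it should span about 30 pixels, with swimming bends displacing the body by several pixels. Fine local curvature will be noisy, but the broad midbody bend should stand well above that noise.

I expect clear, roughly sinusoidal traces whose frequency falls from about 2 to 1.4 Hz over the hour. The period will lengthen from 0.50 to about 0.71 seconds, with some jitter and occasional gaps, faithfully showing the 30% fall in frequency.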